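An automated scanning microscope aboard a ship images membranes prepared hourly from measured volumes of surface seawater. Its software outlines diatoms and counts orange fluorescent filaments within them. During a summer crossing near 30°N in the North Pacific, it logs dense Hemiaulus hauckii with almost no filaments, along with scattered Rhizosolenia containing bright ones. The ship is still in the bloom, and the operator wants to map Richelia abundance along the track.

**Can the filament counts be mapped as they stand?**

They cannot for H. hauckii. Its Richelia may fluoresce only red here, so the scanner could miss virtually all of them. Rhizosolenia's symbionts stay orange and provide no control. Simply adding a red channel is unproven, because chloroplasts also glow red and the membrane interferes optically.

**What should the operator examine instead?**

She should take gentle net tows along the track and mount live cells in seawater on glass. After counting hosts from many chains, she should crush them lightly and spread their contents. Under epifluorescence passing red, any trichome with a terminal heterocyst makes its host positive. She should record heterocyst numbers, accept negatives only after dispersal, and set unreadable cells aside.

**How does the scanner still contribute?**

It supplies hosts per litre. Multiplying that by the local fraction of scored hosts that are positive, and by mean heterocysts per positive host, gives heterocysts per litre. Orange Richelia in other hosts can be counted directly. The ratios need remeasuring whenever the water mass changes.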